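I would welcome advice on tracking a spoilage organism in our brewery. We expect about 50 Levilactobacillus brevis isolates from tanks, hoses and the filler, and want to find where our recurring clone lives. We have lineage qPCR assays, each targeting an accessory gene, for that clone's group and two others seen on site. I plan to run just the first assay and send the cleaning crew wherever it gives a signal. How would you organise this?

Use all three assays, and sequence the isolates that none clearly identifies. Your current plan treats failure to detect one accessory gene as proof of different ancestry.

That inference fails in a persistent meat-plant Listeria monocytogenes CC9 clone, where members lacking the marker test negative despite being nearly identical to the rest. Simplex Listeria typing assays can also give weak signals for the wrong group. For your brewery markers, take neither stability nor variation for granted.

1. Use a consistent DNA input and run duplicates, with known isolates of all three lineages as controls.
2. Set your own cutoffs to accept the early signals expected from matching controls and reject late signals from the others.
3. Test for the recurring lineage first. Carry negative and borderline isolates through the other two assays, excluding them only on a clear positive.
4. Confirm the species of those left, sequence them, and compare their genomes with the recurring clone's.

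Send the crew to the clearly positive sites for the recurring lineage straight away, then add every site whose sequenced isolate matches the clone.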